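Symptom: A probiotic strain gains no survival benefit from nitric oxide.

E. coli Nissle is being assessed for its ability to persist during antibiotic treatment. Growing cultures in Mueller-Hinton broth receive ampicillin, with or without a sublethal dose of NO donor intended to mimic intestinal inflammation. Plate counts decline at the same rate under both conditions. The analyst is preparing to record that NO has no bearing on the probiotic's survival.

That record could miss protection concealed by the broth. Rich nutrients apparently let NO-treated cells preserve the proton motive force that supports killing.

Retest the same dose on exponential cells grown and treated in minimal medium with 0.4% glucose. In both media, compare survival with ampicillin alone, include nonlethal CCCP (about 50 µM) as an uncoupler control for protection, and measure depolarization with DiSC3(5). If only CCCP protects, NO probably depolarized too little. Report each medium separately. The supporting evidence is slim and concerns imipenem, so let this comparison decide for ampicillin.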